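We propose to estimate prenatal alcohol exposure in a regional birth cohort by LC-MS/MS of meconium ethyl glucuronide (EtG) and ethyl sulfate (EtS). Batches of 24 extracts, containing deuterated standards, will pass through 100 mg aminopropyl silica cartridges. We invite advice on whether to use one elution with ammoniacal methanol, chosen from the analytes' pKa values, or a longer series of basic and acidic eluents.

**Review**

The first option considers only where the targets go. Other sample constituents may follow them and impair detection, much as impure blood culture DNA shuts down sequencing nanopores, probably through contaminant carryover. Ammoniacal methanol releases considerable interference from meconium. Deuterated standards cannot restore an obscured peak, so you risk underestimating prevalence.

Please adopt the series and specify acetonitrile for the basic step, since it keeps EtG and impurities on the sorbent. Elute EtS with 5:95 ammonium hydroxide/acetonitrile, discard the impurities in 1% formic acid in methanol, rinse with methanol and dry, then elute EtG with 3% acid in methanol. Use 1 mL each and evaporate the fractions separately. Preserve this order, because the 1% wash is only known to spare EtG after the ammonia step.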